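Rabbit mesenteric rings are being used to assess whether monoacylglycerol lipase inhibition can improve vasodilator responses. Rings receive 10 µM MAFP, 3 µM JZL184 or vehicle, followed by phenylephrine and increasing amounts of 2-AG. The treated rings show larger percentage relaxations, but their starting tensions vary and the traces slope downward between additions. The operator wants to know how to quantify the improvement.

Repeat the run without 2-AG, comparing each inhibitor with vehicle in contracted rings for the full recording time. A greater loss of tension with inhibitor means that some of the apparent improvement is the drug's own relaxation. Percentage scaling cannot correct this, and neither can extra phenylephrine.

To fix it, drop to 30 nM MAFP or 300 nM JZL184 and pretreat fresh rings for 40 minutes. Covalent inhibition accumulates, so micromolar doses are often unnecessary. These conditions enhance 2-AG responses in rat mesenteric arteries, where higher doses may reduce tone. That boundary is approximate and may differ in rabbits, so redo the inhibitor-only check and keep diluting until the traces match vehicle.

Only then repeat the 2-AG series, from 1 nM to 10 µM. Report tension lost as a percentage of active contraction, and summarise it by pEC50 or, without a plateau, by curve area. Seek an effect with both drugs, given MAFP's broad activity. If the improvement disappears, prolong pretreatment or measure 2-AG hydrolysis before returning to higher concentrations.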